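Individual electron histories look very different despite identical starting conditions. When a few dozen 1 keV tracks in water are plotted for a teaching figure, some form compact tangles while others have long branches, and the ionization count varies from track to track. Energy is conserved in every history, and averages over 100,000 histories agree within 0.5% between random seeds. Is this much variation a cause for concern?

No, that variation is just what you should see. A 1 keV electron produces only about 40 to 50 ionizations, so a few chance events shape the whole track. One hard collision creates a branch, while several early, large deflections fold the path into a tangle. The ionization count varies because each history divides its energy differently among ionization, excitation and subexcitation electrons.

Energy conservation and 0.5% agreement between seeds show that the bookkeeping is sound and the averages are stable, so go ahead with the figure.

Plot randomly chosen tracks at the same scale, with the same starting direction and a 10 nm scale bar. Labeling each with its ionization count will help students see why an average describes any single track so poorly.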